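To compare how proteins alter actin filaments per bound molecule, you need their occupancy in the functional assay. The usual shortcut is to fit Kd and Bmax by cosedimentation at a convenient actin concentration, then calculate occupancy in the more dilute assay. This sometimes gives the wrong answer.

A short N-terminal fragment of human cardiac myosin-binding protein C binds 1 µM labeled, phalloidin-stabilized actin at about half the level predicted from 5 µM untreated actin. A longer fragment follows its prediction below 10 µM fragment, the range in which its effect on filament rotation saturates. Validating one construct therefore does not validate its relative. Overestimating occupancy twofold halves the apparent effect per molecule and, at low occupancy, roughly halves fitted cooperativity. A binding error can thus pass for a functional difference.

The cause is unknown. Binding may be more complex than a simple saturation curve allows. Alternatively, the label or phalloidin may weaken binding to dilute actin, although limited evidence suggests they make no difference at 5 µM. Don't count on a ligand-depletion correction to remove the shortfall: ignoring depletion in the original fit errs in the opposite direction.

Whatever the cause, measure occupancy under the conditions in which you measure function.

1. Cosediment every construct at the functional assay's actin concentration, matching label, phalloidin, buffer and temperature. Increase the volume to keep pellets measurable. A workable choice is 200 µl at 1 µM, which holds as much actin as 40 µl at 5 µM.

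2. Cover the whole functional titration, and take the molecules bound per actin protomer from these matched data. Plot the response against this occupancy when comparing constructs or fitting cooperativity.

3. Overlay any extrapolated binding curve on the measured one. Where they disagree, recalculate earlier effects per molecule.

The mismatch is established for one fragment (C0–C1, the longer one being C0–C2), on rabbit skeletal actin at pH 8.0, 100 mM NaCl and 25 °C. Whether it extends to other actin binders, regulated thin filaments or physiological pH is open, so check these too. Near physiological pH, also check for bundling, which this protein's N-terminal fragments can cause at high binding ratios. Twofold is neither a correction factor nor a rule for weak binders. A directly observed response plateau does not depend on calculated occupancy.

Extrapolate only for a construct and range where matched measurements agree with the prediction. Otherwise, use measured occupancy.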